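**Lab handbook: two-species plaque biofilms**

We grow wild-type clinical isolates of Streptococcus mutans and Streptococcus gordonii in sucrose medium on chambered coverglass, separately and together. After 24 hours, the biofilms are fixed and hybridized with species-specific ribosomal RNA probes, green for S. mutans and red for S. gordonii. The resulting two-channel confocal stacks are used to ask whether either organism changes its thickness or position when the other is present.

The usual approach gives each organism one color, and its weakness is that any effect of the label looks like a trait of the organism. This matters when cells grow while carrying reporters. An mCherry construct can aggregate one S. mutans isolate yet leave another unchanged, and growth or biomass checks cannot exclude it. Such work calls for making each isolate with both reporters and comparing their architectures alone before picking a pair.

Our cells receive their colors after fixation, so the probes cannot have influenced how the biofilm grew. One color per species is sound, and no reporter strains are needed.

1. **Inoculate each isolate alone and in a 1:1 mixture at the same total cell number.** This prevents a heavier inoculum from being read as an interaction.

2. **Repeat with fresh cultures on at least three days.** Wells from one culture do not capture variation between experiments.

3. **Fix, permeabilize and wash all wells gently and identically.** Uneven handling can strip or shrink one sample more than another.

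4. **Apply both probes to every well.** The single-species wells then show whether either probe binds the wrong organism or appears in the wrong channel.

5. **Collect stacks at five or more preset positions, scanning the channels sequentially.** Preset positions keep you from favoring striking fields, and sequential scanning reduces bleed-through.

6. **Measure each species' height, volume per area and overlap with its partner.** Use consistent thresholding rules so that wells are comparable, and inspect side views because projections hide layering.

7. **Average positions within each sample, then compare each species in the mixture with the same species alone.** Treat days as the replicates, since neighboring fields are not independent. Report consistent differences as effects of growing together.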